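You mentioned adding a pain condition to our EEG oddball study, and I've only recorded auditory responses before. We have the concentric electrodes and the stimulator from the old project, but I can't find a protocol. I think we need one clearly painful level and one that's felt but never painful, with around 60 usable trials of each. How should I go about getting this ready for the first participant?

I'd use the back of the hand, calibrate both levels for each person, and pilot the whole session on two or three colleagues. First, confirm that your ethics approval covers painful stimulation and have the stimulator safety checked. It should be an isolated, constant-current unit intended for humans. Exclude people with implanted devices, heart conditions, epilepsy, neuropathy, pregnancy or damaged skin at the site.

These are reasonable starting settings:

- Use three 0.5 ms pulses, 5 ms apart, for each stimulus, varying only the current between conditions.
- Find detection threshold with three ascending and descending runs in 0.05 to 0.1 mA steps, then increase gradually to find pain threshold. Surface concentric electrodes often produce pinprick pain around 1 to 2 mA, but set a ceiling from the electrode documentation.
- Set the low level around 1.5 times detection threshold and the high level at about 5 out of 10, where 0 is no pain. Check ten of each in random order, adjusting until the low is always felt and never painful. Have the computer deliver these with the task's timing, since levels that participants set or trigger themselves can hurt more once they arrive unpredictably.
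- Deliver 80 per level to keep 60, spaced randomly 6 to 10 seconds apart. Four blocks take about 25 minutes. Recheck ratings between blocks, since habituation can be substantial.
- Record at 1 kHz or more, and look for the negative then positive response at Cz between roughly 120 and 400 ms.

If pain must be the rare deviant, 80 at 20% means 400 stimuli, so shorten the gaps to about 3 seconds and accept smaller responses. Swap the roles in separate blocks if you need to separate intensity from rarity.

Check which electrodes you have. Intraepidermal ones, with a tiny needle, need much finer current steps and are only nociceptor-selective up to about twice detection threshold. If the low level always pricks, ring electrodes on a finger give a cleaner nonpainful sensation.

The main new nuisance is stimulus artefact. Route stimulator leads away from EEG cables, use the artefact to verify trigger timing, and interpolate across it before filtering.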